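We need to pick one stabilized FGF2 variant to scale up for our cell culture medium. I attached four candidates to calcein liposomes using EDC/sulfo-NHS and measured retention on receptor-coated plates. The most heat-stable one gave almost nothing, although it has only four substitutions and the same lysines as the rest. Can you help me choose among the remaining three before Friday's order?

Your most stable candidate failed only after random coupling, which can silence a working protein. Preserving lysines is no safeguard, since other changes probably influence how much attaches and whether the receptor site stays exposed.

Keep all four in contention. Add the same terminal Avi-tag away from that site, biotinylate with BirA, clear the unused biotin, and retest equimolar portions on a shared streptavidin liposome stock. If Friday is too soon for retagging, measure the uncoupled proteins by BLI. Weigh stability against those binding results when you order.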